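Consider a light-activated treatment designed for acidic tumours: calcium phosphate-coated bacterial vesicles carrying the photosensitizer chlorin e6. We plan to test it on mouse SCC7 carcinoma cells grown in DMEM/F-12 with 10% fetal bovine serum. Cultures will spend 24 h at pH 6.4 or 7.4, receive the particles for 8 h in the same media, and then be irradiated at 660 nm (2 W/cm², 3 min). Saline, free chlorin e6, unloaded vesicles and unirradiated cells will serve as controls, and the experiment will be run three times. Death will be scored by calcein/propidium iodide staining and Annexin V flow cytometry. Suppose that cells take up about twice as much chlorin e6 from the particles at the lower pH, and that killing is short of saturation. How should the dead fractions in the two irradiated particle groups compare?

My first question is what differs between the two groups besides chlorin e6 uptake. One has spent about 32 hours at pH 6.4, which could kill cells independently of the particles. That error would not cancel, since only one group experiences it. However, carcinoma cells in serum generally tolerate this acidity for a day or so, mainly by slowing their growth. I would roughly expect a few extra percentage points of death, whereas doubling the photosensitizer below saturation could add tens of points. Slower growth also affects a dead fraction much less than it affects a total metabolic signal. Saline and unirradiated controls at each pH will show that background directly.

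I also wonder about the light, since 2 W/cm² for three minutes delivers 360 J/cm². Both groups receive the same exposure, though, and water absorbs weakly at 660 nm. Heating is unlikely to create or reverse the difference, and irradiated saline wells would reveal damage from light alone. Oxygen depletion at that intensity could narrow the gap, but with killing short of saturation, I still expect extra sensitizer to do extra damage. Because cells regulate their internal pH, I see little reason for the acidic medium to halve the potency of internalised chlorin e6.

I expect a clearly higher dead fraction in the irradiated particle group at pH 6.4 than at pH 7.4, by both calcein/propidium iodide and Annexin V. It need not be exactly double, because killing is nonlinear with dose, but greater uptake should account for most of the difference.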